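Dear student,

A few quick spins in sugar-free medium are enough to change how yeast responds to azide. Returned to glucose with the drug, washed cells show much less slowing of their internal particles than cells dosed directly. Nobody knows why washing protects them.

Rat visceral fat shows something similar over hours. After overnight culture with angiotensin II, its lipoprotein lipase mRNA falls if it was collected at midday, but not detectably if collected at lights-on, probably because a signalling protein was scarce. Both assays partly report what came before them.

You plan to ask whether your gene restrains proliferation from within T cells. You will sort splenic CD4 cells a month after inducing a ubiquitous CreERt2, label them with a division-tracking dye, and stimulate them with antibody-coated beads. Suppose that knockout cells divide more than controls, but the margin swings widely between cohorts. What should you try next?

Your beads are uniform, like the azide or the hormone, but the preceding month is not. Cytokines in a mutant mouse might ready T cells to divide, inflating an apparently intrinsic effect. Fixing the harvest hour would leave that exposure untouched.

I can only suspect this in your cells. But marrow from globally deleted mice can make excess osteoclasts when deletion in the dish has no detectable effect, so such cultures cannot establish where a gene acts. Next, isolate cells from uninduced Cre-positive and Cre-negative mice, maintain them in IL-7, and split each between vehicle and 4-hydroxytamoxifen. Pilot 300 nM for 72 hours, checking survival and protein loss before adding beads. If efficient deletion brings no Cre-dependent increase, use lineage-restricted Cre lines to look for the responsible cells elsewhere.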